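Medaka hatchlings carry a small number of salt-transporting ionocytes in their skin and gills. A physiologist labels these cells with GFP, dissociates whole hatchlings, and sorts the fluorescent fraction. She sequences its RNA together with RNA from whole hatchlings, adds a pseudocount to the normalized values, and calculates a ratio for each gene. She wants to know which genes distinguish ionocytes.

Calling the highest ratios ionocyte markers could assign pancreatic enzymes to skin, because digestive cells can pass fluorescence checks.

Let a cell type supply fractions s of sorted RNA and r of reference RNA. An exclusive transcript at level x contributes s·x and r·x. Adding pseudocount b gives (s·x + b)/(r·x + b). Large x yields s/r, while small x yields nearly one. An overrepresented contaminant's abundant products can therefore beat modest ionocyte transcripts.

Consequently, she should set aside blocks from other organs, search as deep as known ionocyte-specific genes lie, and confirm candidates in situ.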